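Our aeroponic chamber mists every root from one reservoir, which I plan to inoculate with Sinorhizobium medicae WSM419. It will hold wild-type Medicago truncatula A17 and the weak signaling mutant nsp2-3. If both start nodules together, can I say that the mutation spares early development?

Most people would say yes and repeat the run for confidence, but that repeats the same partnership. Although nsp2-3 shows no visible early lag with WSM419, it starts late with S. meliloti 1021. A17 keeps the same timing with either.

Set up a separate chamber with 1021, and put both genotypes in each. Compare mutant with wild type microscopically at days 4, 10 and 18 after inoculation, including nodule shape and color, since defects remain even with WSM419. Then state your conclusion separately for each bacterium.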